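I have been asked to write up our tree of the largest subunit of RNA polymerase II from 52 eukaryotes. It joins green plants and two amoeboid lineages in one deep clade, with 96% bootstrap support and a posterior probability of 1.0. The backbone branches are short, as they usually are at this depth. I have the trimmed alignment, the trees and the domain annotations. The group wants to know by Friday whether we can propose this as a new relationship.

My first instinct is to confirm that the members aren't long branches, drop the fastest taxa and see whether the clade survives. But a false clade can pass that test. When faster lineages attract each other, slow ones are left together by retained ancestral residues, and moderately fast lineages can sustain the effect. What I most need to know is whether slowness alone predicts membership, measured without this tree.

1. I'll test each sequence's amino acid composition against the mean by chi-square. Passing speaks only to compositional bias.

2. I'll count each sequence's unique substitutions at columns invariant in all but one or two sequences, counting two changes in a column only when clearly independent.

3. I'll generate 100 random sequences of alignment length with average amino acid frequencies, add each separately, and run parsimony with 20 random addition orders. They tend to join divergent branches, so I'll record every attachment, including those on group stems.

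4. I'll remove whatever attracts at least 5% and repeat for about four rounds. This repetition is essential because extreme branches mask moderate ones. Once chance attachment nears that heuristic cutoff, I'll compare ranks.

5. Relatives hide each other's divergence, so I'll redo both measures with each remaining lineage's slowest member, counting only single unique substitutions and keeping a few outside taxa to identify conserved columns. I'll also reestimate likelihood branch lengths and compare terminals with internodes.

6. I'll map known functional differences, since shared constraints can also group sequences.

If our three lineages keep ranking slowest, especially with the next slowest as their sister, or if function predicts the group, I'll report it as indistinguishable from artifact. That wouldn't prove it false, and these diagnostics have had little testing. If it cuts across those patterns and survives model and sampling checks, I'll accept it provisionally. Either way, I'll seek corroboration from other genes, indels or intron positions.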